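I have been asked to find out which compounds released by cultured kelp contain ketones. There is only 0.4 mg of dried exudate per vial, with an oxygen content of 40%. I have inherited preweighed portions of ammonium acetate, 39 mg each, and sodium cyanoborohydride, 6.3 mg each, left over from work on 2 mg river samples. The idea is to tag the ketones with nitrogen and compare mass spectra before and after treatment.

My samples are five times smaller than those portions were meant for. With only 0.01 mmol of oxygen (0.4 × 0.40 / 16), I would be adding 50/10 equivalents. Such excess can halve the nitrogen-containing signal, mimicking an underdose. I will reweigh for 10/2, meaning 7.7 mg of acetate and 1.3 mg of cyanoborohydride. That optimum comes from river material, so I will also try fivefold either side and choose where nitrogen-containing signal and extracted nitrogen both peak. If conversion disappoints, I can trade some carbon recovery for a longer reaction.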